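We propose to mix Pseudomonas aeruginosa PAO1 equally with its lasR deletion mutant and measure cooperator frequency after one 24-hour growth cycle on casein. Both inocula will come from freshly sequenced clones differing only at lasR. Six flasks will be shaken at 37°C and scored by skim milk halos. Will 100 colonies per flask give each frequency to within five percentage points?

The calculation assumes that one visible step vouches for a complete function, which inflates counts whenever some individuals pass that step and fail a later one. B cells, for instance, can signal promptly after cytokine exposure yet barely respond the next day. In populations evolved on casein, rpoS mutants do something comparable, clearing milk while cheating on a secreted aminopeptidase, and must be detected by their failure to use N-acetyl-L-glutamate for nitrogen.

That requires a third genotype, however. You start with two verified ones, and a single cycle is too short for new mutants to become common. Halos will separate your strains correctly, leaving ordinary sampling error. Near 50%, 100 colonies give a 95% interval of about ten points either way. Keep the milk plates and score 400 per flask.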